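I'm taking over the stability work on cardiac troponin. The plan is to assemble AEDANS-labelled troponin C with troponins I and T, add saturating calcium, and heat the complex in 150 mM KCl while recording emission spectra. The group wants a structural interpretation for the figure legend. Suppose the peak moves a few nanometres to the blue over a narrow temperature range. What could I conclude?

My first impulse is to write that the label becomes buried. But there are three chains here with no covalent links between them, and I'm watching just one. In any such assembly, the hot sample may contain the watched chain on its own. That chain makes a local environment for its probe, and I have no grounds for assuming that it's wetter than the original one.

Calcium-loaded troponin C has hydrophobic surface that might accommodate the dye once its partners have gone. If so, I could claim burial in a denatured complex when troponin C was actually floating free. Myosin gives me reason to take this seriously: AEDANS on its essential light chain can be bluer free than bound, and the blue step there is probably release during melting of the regulatory domain. I can't assume that troponin shares the direction.

From the step alone, then, I could say only that the dye's surroundings change. To say more, I'll measure labelled troponin C by itself and in the complex before heating, with calcium and salt matched. I'll then heat both at 1°C/min and follow I450/I535. Identical starting spectra would exclude release as the sole cause, while a step in the lone subunit would point to its own transition. A bluer free subunit with no step would let me write "consistent with dissociation".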